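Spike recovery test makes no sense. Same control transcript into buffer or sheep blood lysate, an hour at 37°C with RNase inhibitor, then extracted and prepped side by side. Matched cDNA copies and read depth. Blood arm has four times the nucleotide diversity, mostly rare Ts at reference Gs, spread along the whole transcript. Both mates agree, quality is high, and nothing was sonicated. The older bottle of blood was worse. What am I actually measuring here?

You're most likely measuring oxidative damage to the RNA. Heme and iron in lysed blood promote oxidation of guanine to 8-oxoguanine and related lesions. Reverse transcriptase can insert A opposite these, which reads as G-to-T. The error is already in the cDNA, so both mates agree at high quality. RNase inhibitor offers no protection, and older blood generally has more oxidized hemoglobin and free heme.

First, check your existing data in transcript orientation. Excess G-to-T without matching C-to-A supports RNA damage, while a rise in both points toward oxidation of double-stranded DNA during prep.

The remaining question is when it happens. I'd run these in duplicate with the older blood, alongside your buffer control:

1. Repeat the one-hour incubation as your reference. Damage during this step is my best bet.
2. Add the spike after mixing the lysate with extraction reagent. If the excess persists, damage is occurring during or after extraction, so use less blood per volume of reagent or switch chemistry, such as from acid phenol to a column.
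3. Add the spike to a finished blood extract just before reverse transcription. An excess here implicates carryover and calls for another cleanup.
4. Repeat the incubation with about 1 mM deferoxamine added before the spike. Rescue implicates free iron, though failure doesn't exclude heme, whose iron it doesn't remove.

Don't rely on EDTA, since its iron complex stays redox active, and avoid ascorbate, which can drive the reaction. DTT can too, so check whether it came in with your RNase inhibitor. If the results are ambiguous, LC-MS for 8-oxoguanosine gives an independent check.

For real samples, use fresh blood, keep it cold, and separate plasma promptly where that suits your target. Keep the spike as a damage control in every extraction. For existing data, recalculate diversity without G-to-T in both arms, which should close most of the gap. UMIs won't fix this, because every copy of an affected cDNA carries the same error.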